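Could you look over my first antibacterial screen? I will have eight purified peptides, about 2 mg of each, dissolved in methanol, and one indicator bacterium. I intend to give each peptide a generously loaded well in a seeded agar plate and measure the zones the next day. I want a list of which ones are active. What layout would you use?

Give each peptide a dilution series. A generous load seems safest, but at least one cyclic peptide antibiotic makes its largest zone at about 5 µg per well and none at 50 µg. The cause is unknown, as is how many peptides share this behavior, so check all eight.

From one stock of each, prepare 0.05, 0.5, 5, 50 and 100 µg per well, always in 50 µL of methanol in 7 mm wells. Run triplicates and methanol alone, and write down both mass and concentration. One small dose will not do, because too little peptide also leaves a blank.

Where zones grow or plateau, analyze them normally within that range. Where they shrink as the dose climbs, fill in doses to find both ends of the active range, and repeat the high-dose blanks on one plate with an active dilution of the same stock. Report the lowest active, best and highest active doses.

List a peptide as showing no activity only when its entire series is blank, and state the doses and assay.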